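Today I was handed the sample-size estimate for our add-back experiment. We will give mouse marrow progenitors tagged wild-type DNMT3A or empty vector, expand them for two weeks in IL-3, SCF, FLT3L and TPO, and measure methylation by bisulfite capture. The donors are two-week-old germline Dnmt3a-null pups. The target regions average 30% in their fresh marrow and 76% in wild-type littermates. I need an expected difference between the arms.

Do I need to allow for the control climbing during expansion? That happens when cells have functional DNMT3A of their own, as R878H heterozygotes and Dnmt3b knockouts do, probably because culture keeps it highly expressed. Our donors are germline nulls, so there is no enzyme to sustain and no cell that could have escaped deletion.

The ordinary calculation holds, then. I'll put the control at about 30%, take 46 points as the largest likely effect, and power for the smallest rescue we care about using our between-mouse variance. At harvest I'll compare the two arms as usual.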